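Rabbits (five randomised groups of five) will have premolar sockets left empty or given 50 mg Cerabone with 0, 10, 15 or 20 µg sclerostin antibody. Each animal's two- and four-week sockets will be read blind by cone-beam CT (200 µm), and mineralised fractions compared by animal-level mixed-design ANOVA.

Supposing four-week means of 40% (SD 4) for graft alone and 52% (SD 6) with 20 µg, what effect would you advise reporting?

Let's follow the antibody into the socket. It meets porous mineral, some adsorbs, and within minutes blood surrounds it and clots. Over the following hours and days, some escapes and some binds sclerostin, easing the brake on nearby bone-forming cells. It may be gone by four weeks, but the mineral those cells laid down remains, and that is what we measure.

Meanwhile, the Cerabone barely changes. It is already radiopaque and resorbs very slowly, and 200 µm voxels cannot cleanly separate it from bone growing on its surface. Could graft alone explain our gap? Both groups received 50 mg. Even if the whole control reading were graft, we would need about 30% more per measured volume in the treated sockets. Such a systematic packing or retention difference is unlikely with randomised animals treated alike. The graft contribution should therefore largely cancel here, although it would not against empty sockets.

Next we ask whether unequal scatter could create false significance. The variances are 16 and 36, an unremarkable difference with five animals each, and equal group sizes make ANOVA fairly tolerant of it. We can also drop the assumption altogether. The standard error is the square root of (16/5 + 36/5), or 3.2 points, giving a Welch t of 3.7 on about seven degrees of freedom and p of roughly 0.007. Correcting for three dose comparisons still leaves p near 0.02.

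We should report that 20 µg of antibody increased the four-week mineralised fraction by 12 percentage points over graft alone, from 40% to 52%, with an unadjusted 95% confidence interval of roughly 4 to 20 points, alongside the adjusted contrast from the planned ANOVA. We should define that fraction as graft plus bone, so the 30% relative increase is not read as 30% more new bone.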